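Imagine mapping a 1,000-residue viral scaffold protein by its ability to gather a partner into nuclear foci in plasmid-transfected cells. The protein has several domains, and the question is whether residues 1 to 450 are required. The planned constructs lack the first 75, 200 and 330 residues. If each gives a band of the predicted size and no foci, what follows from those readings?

Write the protein as region R followed by remainder C. The claim that R is required means that C cannot work without it.

Each planned construct consists of a leftover piece of R joined to C. A zero reading can therefore arise in two ways: C needs the deleted sequence, or C could work alone but this particular new protein is defective. The blot does not separate these, because it shows only presence and size.

Three zeros do not separate them either. All three proteins retain residues 331 to 450 and may share one defect. This is more than a logical possibility, since one herpesvirus protein regains partial function with a longer deletion, by an unknown mechanism.

The missing measurement is thus C alone. Delete residues 1 to 450, and assay two independent clones beside wild type, a null and a shorter truncation, with a blot. Calculate 100 × (C − null) / (wild type − null).

If that value is reproducibly positive, call R dispensable in this assay and give the percentage. If C is absent, move the boundary. Conclude in favor of a requirement only if C accumulates, appears folded and fails at a second endpoint too.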